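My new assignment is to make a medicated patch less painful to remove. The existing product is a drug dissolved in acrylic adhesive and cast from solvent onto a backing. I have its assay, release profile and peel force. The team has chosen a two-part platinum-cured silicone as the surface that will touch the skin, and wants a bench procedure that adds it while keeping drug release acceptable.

My first instinct is to make the silicone film separately, sparing the drug an oven cycle and keeping inhibitors away from the catalyst. But a gel designed to let go of skin will probably let go of acrylic too, and could remain on the wearer. It should go onto the matrix as a liquid and cure in place.

That makes complete curing my main concern. The matrix must be uniform and dried to less than 1% solvent. The coating must also be thick enough, so I will target 15–20 mg/cm² and regard 10 as marginal. Weighing discs with and without silicone will tell me what I applied.

I will knife-coat the degassed 1:1 mixture onto cooled, secured sheets within 30 minutes, give them 10 minutes at 100 °C, and add a polyethylene liner afterward.

These are only starting conditions, particularly if the drug is volatile, heat-sensitive or a platinum poison. I will repeat the assay and release test, and any residue on peeling will send me back to drying, thickness and cure.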